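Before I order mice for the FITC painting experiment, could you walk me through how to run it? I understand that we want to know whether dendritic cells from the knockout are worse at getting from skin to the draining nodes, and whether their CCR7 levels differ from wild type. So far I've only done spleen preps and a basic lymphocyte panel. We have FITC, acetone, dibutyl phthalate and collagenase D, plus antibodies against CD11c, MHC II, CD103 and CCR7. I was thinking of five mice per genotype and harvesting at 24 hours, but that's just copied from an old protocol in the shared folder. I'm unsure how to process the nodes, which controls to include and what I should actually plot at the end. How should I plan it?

Your 24-hour harvest is a good start, but run a pilot with two or three wild-type mice first. Five per genotype should reveal a large defect, so plan an independent repeat, using age- and sex-matched mice, ideally littermates. Add two vehicle-only mice per genotype for background and baseline DC numbers. CD103-positive dermal DCs peak nearer 48 hours and Langerhans cells at 72 to 96, so add a later harvest if those matter.

Make fresh 0.5% FITC in 1:1 acetone and dibutyl phthalate, protected from light. Under anesthesia, following your approved animal protocol, apply 10 to 15 µL to each side of both ears and let it dry. House vehicle mice separately, since grooming transfers FITC. Collect the draining auricular nodes, pooled per mouse, plus an inguinal node as a non-draining control.

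Unlike a spleen mash, this needs digestion to recover DCs well. Tease the nodes apart in 1 mL of RPMI with 1 mg/mL collagenase D and 50 µg/mL DNase I, and incubate for 25 minutes at 37°C. Add EDTA to 5 mM, pipette and filter at 70 µm. Block Fc receptors, stain CCR7 for 30 minutes at 37°C, then add the other antibodies and a viability dye on ice. Add counting beads before acquisition. Include single stains and a CCR7 fluorescence-minus-one control from a painted mouse. The FITC is very bright, so put CCR7 on APC if possible and compensate with painted node cells.

Gate live singlets, then CD11c-positive MHC II-high migratory DCs, and plot FITC against CD103. Your main graph is the absolute number of FITC-positive migratory DCs, with one point per mouse. Plot their median CCR7 intensity separately, remembering that cells which arrived were selected for working CCR7, so normal levels don't exclude a defect. If knockout numbers are low, count DCs in untreated ear skin to check that they didn't simply start with fewer, and measure CCR7 on LPS-matured bone marrow DCs.

If one genotype stains dimmer and your CCR7 clone is 4B12, bound CCL19 could be hiding some receptor. This isn't consistent between labs, and your warm steps should lessen it, so check before concluding that expression differs. Stain both genotypes with and without a brief ice-cold acid wash to strip ligand, and see whether the dim group rises to match.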